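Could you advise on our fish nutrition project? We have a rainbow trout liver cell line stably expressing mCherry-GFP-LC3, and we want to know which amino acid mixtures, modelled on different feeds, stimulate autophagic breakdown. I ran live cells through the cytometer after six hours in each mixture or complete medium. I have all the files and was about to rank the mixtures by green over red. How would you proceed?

Your denominator is attached to the very protein whose breakdown you want to measure. After acid dims the green signal, proteases remove the red one, and within six hours the losses can be nearly equal. An effective mixture could therefore rank beside complete medium.

Experience with this varies between labs, and trout cells at their cooler culture temperature may have different timing. Check with a starvation time course, looking for an early point at which both colours fall beyond replicate noise.

Build a matching trout line with mCherry-GFP lacking LC3, and rerun every mixture on both lines. For each colour, express the median as a fraction of that line's complete-medium median on the same plate. Divide the LC3 line's fraction by the matching line's fraction to remove nonspecific effects, and subtract the answer from one.

The green result measures autolysosome formation, and the red result measures degradation. Plot one against the other, shortlist mixtures by green loss, and look for accompanying red loss before claiming breakdown. Confirm your favourites by LC3 immunoblotting with and without bafilomycin A1.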